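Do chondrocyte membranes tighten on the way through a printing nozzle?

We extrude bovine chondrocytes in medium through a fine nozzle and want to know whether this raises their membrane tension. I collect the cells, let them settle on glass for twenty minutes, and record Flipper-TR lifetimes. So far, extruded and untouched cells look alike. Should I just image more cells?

Readings like yours arise because the probe reversibly tracks lipid packing, so a live cell reports its condition at the moment of imaging. Twenty minutes of settling may allow complete recovery, which extra cells cannot undo. Fix them at the nozzle, since lifetime differences can survive paraformaldehyde.

Before extrusion, stain the living cells with 1 µM probe for 40 minutes at 37 °C. Extrude one portion directly into fixative, fix another ten minutes after extrusion, and fix a third without extruding it. Each gets 4% paraformaldehyde (final) for 15 minutes at room temperature and two rinses. Then settle them on poly-L-lysine glass and image their equators after equal delays. Fit two exponentials and compare the component with most photons. A rise that fades with recovery is consistent with transient stretching.

This has little validation beyond one cancer line, so also fix stained chondrocytes in full-strength PBS and while swollen in half-strength PBS. Unless the swollen ones read higher, a flat nozzle result tells you nothing, and you should fix sooner or image live.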